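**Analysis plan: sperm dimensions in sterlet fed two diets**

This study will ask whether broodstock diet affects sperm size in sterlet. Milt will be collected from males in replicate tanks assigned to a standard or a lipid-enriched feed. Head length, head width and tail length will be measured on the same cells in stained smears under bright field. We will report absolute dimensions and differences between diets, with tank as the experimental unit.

The tail must be stained clearly on the very cell whose head is being sized. In the related Russian sturgeon, Diff-Quik swells heads despite fixation, plain eosin swells them too, and brief staining leaves tails hard to see. Using one schedule for both diets would not remove such inflation.

Our candidate stain is therefore Spermac, which in that species shows both parts at approximately their electron microscopy size. Smears will be fixed for 5 minutes, dried at 37 °C for 15 minutes, and given 1 minute in each of A, B and C, each followed by tap water.

The evidence is thin and may not transfer to sterlet. We will first compare stained heads with unstained cells from the same milt and confirm that tails can be followed to their tips. If retiming only exchanges distortion for poor contrast, we will choose another stain.

Once the preparation passes, about 30 cells per male will be measured on dried slides at 1000×. Male means will be averaged within tanks for the diet comparison.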